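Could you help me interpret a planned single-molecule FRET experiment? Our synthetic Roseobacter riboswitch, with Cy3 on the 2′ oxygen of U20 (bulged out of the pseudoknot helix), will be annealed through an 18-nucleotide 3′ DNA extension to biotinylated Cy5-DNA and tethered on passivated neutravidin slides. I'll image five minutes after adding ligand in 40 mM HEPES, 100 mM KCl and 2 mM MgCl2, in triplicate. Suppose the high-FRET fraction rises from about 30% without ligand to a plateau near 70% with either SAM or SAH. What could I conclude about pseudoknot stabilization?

Following your RNA first, molecules that fail to anneal wash away, while those lacking Cy3 go unseen. Those with dark Cy5 could inflate the low-FRET population, but routine acceptor checks remove them. Tethered molecules that misfold stay in your denominator and may help explain the 70% ceiling. None of these readily produces a saturable 40-point rise on adding ligand.

The dye and extension could shift the folding equilibrium. However, a bulged ribose is a sensible labelling site, and both modifications are present with and without ligand. They limit how exactly your numbers transfer to native RNA without undermining the comparison.

The ligand can also change. SAM epimerises and breaks down, mainly to methylthioadenosine and homoserine lactone, but very little does so within minutes near neutral pH. Could SAH already in the stock explain the response? At a few percent contamination, your SAM titration would need tens of times more ligand than SAH, which the midpoints would reveal. Comparable responses are also expected for the Roseobacter SAM/SAH class, which discriminates little between them.

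You could therefore conclude that both ligands stabilise the high-FRET, pseudoknot-folded conformation to a similar apparent extent, and that the RNA already samples it without ligand. The folded-to-open ratio rises from 0.43 to 2.3, about 5.4-fold, or roughly 1 kcal/mol at room temperature. Call that an apparent stabilisation, since unresponsive molecules may cap the plateau. Equal plateaus do not establish equal affinities or tell you whether binding precedes folding; those questions need titration midpoints and dwell times.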